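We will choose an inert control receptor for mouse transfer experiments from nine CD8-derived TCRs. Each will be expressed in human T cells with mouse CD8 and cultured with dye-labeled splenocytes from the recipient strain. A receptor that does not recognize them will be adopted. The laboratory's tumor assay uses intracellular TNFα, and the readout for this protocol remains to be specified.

This draft selects for silence, so it matters what else must happen before recognition shows. Tests with an added hurdle sort weak positives among the negatives. Weak wall-cutting enzymes, for example, can leave no band in a gel of bacterial walls, probably because the cut mesh still holds together.

Cytokine production would be the hurdle here, and normal cells probably present too little antigen to surmount it reliably. Your "inert" control could be self-reactive and distort every later comparison.

TNFα can be marginal on splenocytes when CD107a degranulation is unmistakable, so negative TNFα cannot qualify a candidate. Please specify these steps.

1. Add anti-CD107a as cocultures are assembled, including medium, irrelevant-TCR and low-dose peptide controls.
2. Add brefeldin A and monensin after one hour.
3. At five hours, measure both markers on live, dye-negative cells expressing the TCR and coreceptor.
4. Provisionally adopt a receptor only if both markers are negative and the controls work.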